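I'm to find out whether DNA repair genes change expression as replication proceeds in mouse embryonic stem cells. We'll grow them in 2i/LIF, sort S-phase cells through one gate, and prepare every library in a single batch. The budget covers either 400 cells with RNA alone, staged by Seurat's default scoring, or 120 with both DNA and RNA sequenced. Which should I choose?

Batch effects would be the usual concern, but all libraries will be made together.

What bothers me is that the larger design takes its time axis from a signature developed elsewhere. A signature can lose its meaning in unfamiliar material, and if the absence of signal has its own label, that failure looks like an answer.

Here the signature comes from human tumors, and two negative scores are reported as G1. For these stem cells scored alone, I should expect over half to be called G1, against the quarter that zero-centered scores would give. Species or cell-type mismatch is probably why. The scarce S calls mark early S and the scarce G2/M calls late S, so I could describe a repair gene that peaks midway through replication as a G1 gene.

I'll take the 120 cells, reserving some places for G1 controls. Another line's progression markers won't rescue the cheaper design, because they carry over poorly. I'll count DNA reads in 40–80 kb bins, correct against the controls, and call replicated bins with a two-state hidden Markov model. Then, using cells that are 10–90% replicated, I'll fit each gene's log expression against that percentage with a generalized additive model.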